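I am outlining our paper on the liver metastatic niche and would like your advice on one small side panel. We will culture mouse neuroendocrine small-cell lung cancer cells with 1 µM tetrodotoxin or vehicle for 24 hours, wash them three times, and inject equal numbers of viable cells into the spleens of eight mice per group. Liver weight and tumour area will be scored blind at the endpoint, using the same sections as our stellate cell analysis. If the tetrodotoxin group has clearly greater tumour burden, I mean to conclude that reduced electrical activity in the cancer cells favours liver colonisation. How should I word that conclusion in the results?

The proposed inference has two links: tetrodotoxin pretreatment increases tumour burden, and the treated cells are less electrically active while colonising the liver. The design tests the first. Equal viable cell numbers largely exclude a difference in inoculum, blind scoring controls observer bias, and eight mice per group can support a clear difference. Sharing sections with the stellate cell analysis is harmless when both groups are sampled alike.

Toxin carried into the animal is an unlikely explanation, since three washes leave a negligible dose. Off-target action is also unlikely, because tetrodotoxin is highly selective for voltage-gated sodium channels at 1 µM. Neuroendocrine small-cell lung cancer cells can fire sodium-dependent action potentials, so suppression during culture is a reasonable expectation.

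The second link is weaker. Tetrodotoxin block reverses within minutes of washing, whereas colonisation takes hours to days. Moreover, excitable cells silenced for a day can compensate by increasing sodium channel availability or reducing opposing potassium currents, leaving them more active once the block is removed. The treated cells could therefore reach the liver firing more than the controls. Greater burden would then be consistent with increased activity favouring colonisation, the reverse of the intended claim.

Such a rebound is unproven in these cells, and a lasting change caused by the silent period could also promote colonisation. However, both explanations predict the same liver weights and tumour areas. The panel therefore cannot establish the direction of the relationship between activity and colonisation.

If the difference is clear, write: "Pretreatment of cancer cells with tetrodotoxin for 24 hours, followed by washout, increased liver tumour burden after intrasplenic injection. Activity after washout was not measured, and rebound hyperexcitability cannot be excluded." This wording can be used with confidence. Omit the claim that reduced electrical activity favours colonisation, because there is a credible risk that it is backwards.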